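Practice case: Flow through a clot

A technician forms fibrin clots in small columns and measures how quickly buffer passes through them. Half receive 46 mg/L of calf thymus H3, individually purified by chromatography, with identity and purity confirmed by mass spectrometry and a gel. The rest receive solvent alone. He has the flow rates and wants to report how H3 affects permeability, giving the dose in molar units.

Question 1. When is it unsafe to treat calf thymus histone as H3?

Answer. It is unsafe when the material is the arginine-rich fraction, type VIII-S, in which H4 and H2 variants are expected to outweigh H3.

Question 2. Does that concern apply to these columns?

Answer. It does not, because this H3 was individually purified and verified.

Question 3. How should he report the experiment?

Answer. He should divide 46 mg/L by 15.3 kDa, state the dose as 3.0 µM H3, and compare treated and control permeability as usual.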